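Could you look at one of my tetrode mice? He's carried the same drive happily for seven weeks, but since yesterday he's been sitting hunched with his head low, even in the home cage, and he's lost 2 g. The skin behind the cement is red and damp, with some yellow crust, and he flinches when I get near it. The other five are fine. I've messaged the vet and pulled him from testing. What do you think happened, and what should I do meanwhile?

This looks most like an infection at the implant margin, possibly extending under the cement. After seven weeks, a loosening cap or a rough edge rubbing the skin may have let bacteria in. Hunching and losing 2 g suggest significant pain, dehydration or deeper spread, so phone the vet or whoever is on call, as he needs to be seen today.

While you wait:

1. Keep him quiet and warm, with half the cage on a low heat pad so he can move off it. Remove anything that could snag the drive.

2. Put wet mash and hydration gel on the floor, since reaching up probably hurts.

3. Ask the vet now about pain relief and warmed subcutaneous saline, typically 0.5 to 1 mL. Meloxicam and carprofen can harm dehydrated kidneys, so let them choose the drug. Ideally, they should swab for culture before starting antibiotics.

4. Leave the drive alone. Look for a gap or tilt, but don't plug in, turn tetrodes, pick the crust or cement over the area, which would trap infection. Cleaning and checking stability are best done under anesthesia.

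5. Photograph the wound, calculate his loss from baseline weight, and check him every hour or two against your protocol's humane endpoints.

Seizures, circling, head tilt, labored breathing, coldness, poor responsiveness or a lifting cap make this an immediate emergency. If the infection is superficial and the cap is solid, he may recover well with cleaning, analgesia and antibiotics. If the drive is loose, bone or brain is involved, or he hasn't improved after 24 to 48 hours of treatment, euthanasia is usually kindest. Agree on that plan today, and have perfusion ready if you need the tetrode tracks, provided it won't delay relief.

Check the other five's margins and weights daily this week, and disinfect shared equipment. Flag his last few recordings too, as he may have been unwell before it showed.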